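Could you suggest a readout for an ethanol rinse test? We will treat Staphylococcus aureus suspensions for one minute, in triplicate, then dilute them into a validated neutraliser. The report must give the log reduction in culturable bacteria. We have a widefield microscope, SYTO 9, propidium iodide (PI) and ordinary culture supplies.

Most people would first ask about ethanol carrying over and continuing to kill, but your neutraliser covers that.

A subtler problem arises when casualties are recognised by something that severe injury takes away. PI needs nucleic acids, and cells that have apparently lost theirs can keep just a SYTO 9 rim, which looks live in widefield images. Findings vary between labs, so anyone estimating survival that way should regard it as an upper limit and inspect the green cells more closely.

For that to affect you, a stain would have to decide which cells survived. Your endpoint is growth, and an emptied cell forms no colony, however it would have stained.

Use an ordinary plate count. Plate tenfold dilutions of treated and untreated suspensions, count plates bearing 30 to 300 colonies, correct for dilution, and report the base-ten logarithm of the untreated count divided by the treated count.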